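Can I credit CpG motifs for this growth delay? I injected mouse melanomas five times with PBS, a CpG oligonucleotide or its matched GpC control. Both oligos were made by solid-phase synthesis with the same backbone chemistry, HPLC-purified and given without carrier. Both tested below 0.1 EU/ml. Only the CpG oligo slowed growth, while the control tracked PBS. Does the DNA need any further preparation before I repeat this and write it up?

Your interpretation is reasonable, and no extra cleanup is needed. Attributing a delay to CpG is risky with plasmid grown in bacteria, because immunostimulants can pass through a purification kit without registering as endotoxin. Such DNA deserves Triton X-114 extraction first. Your oligos were chemically synthesized, so there was no bacterial lysate to carry anything over from. The inactive GpC control, made the same way, also ties the effect to the motif. Repeat the experiment as planned, compare the growth curves of the two oligo groups, and report the delay as CpG-dependent.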